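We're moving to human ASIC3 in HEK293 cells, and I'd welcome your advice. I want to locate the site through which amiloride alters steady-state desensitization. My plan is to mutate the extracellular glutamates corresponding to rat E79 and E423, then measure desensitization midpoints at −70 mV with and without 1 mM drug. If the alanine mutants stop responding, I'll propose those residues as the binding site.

That outcome wouldn't locate binding. In rat ASIC3, E79A and E423A eliminate the shift, but also push the untreated midpoint half to one pH unit alkaline, so changed gating could be responsible. In CHO-K1 cells, the rat shift also nearly disappears at +50 mV with internal sodium, or with the pore mutation G445C, making pore dependence likely. None of this is confirmed for the human channel.

Start with wild type at −70 and +50 mV, keeping pipette solution and calcium unchanged. Condition for 20 seconds near pH 6.9, adjusted to your baseline curve, with and without amiloride. Test at drug-free pH 6 and normalize to responses from pH 8. Check longer conditioning as well. Look for comparable control desensitization and protection at −70 mV. If protection survives depolarization, compare internal sodium and potassium.

Next add the G445C equivalent, coexpressed 10:1 with wild type, remembering that it too may disturb gating. Examine every mutant without drug first. Give weight to those that lose the shift, retain their midpoint and agree with the voltage result, and don't claim an extracellular site from the glutamate mutants alone.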